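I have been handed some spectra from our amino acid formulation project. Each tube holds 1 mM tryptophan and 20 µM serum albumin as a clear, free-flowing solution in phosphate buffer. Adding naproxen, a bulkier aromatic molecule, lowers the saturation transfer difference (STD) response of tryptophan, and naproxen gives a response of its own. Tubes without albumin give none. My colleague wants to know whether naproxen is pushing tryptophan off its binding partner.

What is tryptophan binding to? If it were exchanging with fibres built from small molecules, I would hesitate. Such fibres have no fixed number of sites, so a newcomer can join them and even stiffen the gel while gelator STD falls. I would then need dissolved concentrations and solid-state carbon spectra.

But these tubes hold a solution, and the response disappears without albumin. The receptor is a protein with a limited set of pockets, and naproxen cannot build more of it. The ordinary competition reading applies.

I will calculate STD = (I₀ − Isat)/I₀ from the reference and saturated intensities at each saturation time, fit STD(t) = STDmax[1 − exp(−kt)], and compare the initial slopes, STDmax × k. I will use tubes matched in tryptophan, albumin and pH, and check that the drop exceeds the scatter between repeats.

If it does, I will report that naproxen displaces tryptophan. A shared pocket is the simplest explanation, although competition alone cannot exclude an effect between linked sites.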